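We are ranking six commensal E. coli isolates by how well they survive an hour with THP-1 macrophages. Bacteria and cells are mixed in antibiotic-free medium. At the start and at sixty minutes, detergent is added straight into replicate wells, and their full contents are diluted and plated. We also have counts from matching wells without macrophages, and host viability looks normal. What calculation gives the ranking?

Begin with where a living bacterium can be at harvest: inside a cell (L) or in the medium (S). When wells contain gentamicin and only washed cells are plated, bacteria that leave alive vanish from the count and mimic clearance, so release needs its own measurement.

Here no antibiotic is present and nothing is discarded. Each count is therefore already N = L + S, and leaving a cell does not change that sum. Calculate N(60)/N(0), divide by the same ratio without macrophages to allow for growth, and rank as usual.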